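Nuclear magnetic resonance is used to tell whether a protein is folded. In a concentrated sample, however, folded molecules may stick together until their core signals disappear, leaving a spectrum that suggests disorder. A more dilute sample can correct the impression.

Antibacterial screens can also mislead at high concentration. Plant flavonols may halt staphylococcal growth at middling doses but fail above them, possibly by aggregating. In each case, crowding can obscure a real property.

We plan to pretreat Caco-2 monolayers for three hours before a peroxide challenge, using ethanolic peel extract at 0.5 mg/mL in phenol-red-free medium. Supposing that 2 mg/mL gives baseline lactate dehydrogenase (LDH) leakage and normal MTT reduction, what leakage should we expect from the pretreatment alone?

This extrapolates downward with sparingly soluble material, whose available amount need not follow its nominal dose. The 2 mg/mL well corresponds to the crowded sample, and 0.5 mg/mL could lie in the active window. Assuming no leakage risks blaming peroxide for the extract's damage.

Anything from baseline to detergent-like leakage is possible. Such extracts can injure membranes four- to eightfold below an apparently safe dose, perhaps because that dose precipitates.

1. Measure three-hour LDH without peroxide in twofold steps from 0.0625 to 2 mg/mL, with constant ethanol, vehicle and lysis controls.
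2. Check solubility through the absorbance lost on briefly centrifuging cell-free mixtures.
3. Pretreat only below the lowest dose exceeding 10% release, even if MTT stays high.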